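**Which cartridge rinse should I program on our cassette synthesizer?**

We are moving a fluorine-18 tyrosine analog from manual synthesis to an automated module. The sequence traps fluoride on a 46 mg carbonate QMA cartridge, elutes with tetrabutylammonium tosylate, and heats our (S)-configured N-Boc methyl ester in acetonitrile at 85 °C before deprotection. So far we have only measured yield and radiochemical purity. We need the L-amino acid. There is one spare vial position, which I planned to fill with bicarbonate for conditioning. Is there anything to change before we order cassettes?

**Best answer**

Change the precursor, preferably to the N-trityl tert-butyl ester. Whether you label by hand or on a module, heat and base can remove the alpha proton, and a Boc methyl ester will probably emerge nearly racemic. A Boc tert-butyl ester keeps most of its enantiomeric excess (ee), while the trityl version can keep essentially all of it.

Tosylate offers little protection because it displaces basic anions from the resin into your reactor. Bicarbonate conditioning makes that eluate more basic still, so program this sequence:

1. Rinse with 2 mL of water only, then trap the fluoride.
2. Wash with 0.5 mL of anhydrous methanol.
3. Elute with 4 mg of the tosylate salt in 0.5 mL of methanol.
4. Evaporate for 5 minutes at 60 °C under vacuum and argon.
5. Add precursor in 0.5 mL of anhydrous acetonitrile, initially heating for 5 minutes at 85 °C.

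The precursor ranking rests on limited evidence. Before ordering, analyze precursor and product on a chiral HPLC system that resolves their racemates, using ee = 100 × (S − R)/(S + R).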